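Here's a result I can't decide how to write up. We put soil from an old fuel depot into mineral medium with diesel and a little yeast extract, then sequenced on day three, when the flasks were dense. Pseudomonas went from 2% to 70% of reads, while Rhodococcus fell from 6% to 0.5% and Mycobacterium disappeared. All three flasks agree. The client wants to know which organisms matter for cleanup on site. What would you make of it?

I'd report that Pseudomonas dominated under your flask conditions, which doesn't establish what matters on site. Three days with yeast extract favours fast growers, possibly without much diesel use, and agreement between flasks only shows that this selection is repeatable.

Rhodococcus and Mycobacterium remain candidates, since both include slower degraders of the heavier compounds in weathered fuel. Reads are also proportions: if the total population rose a hundredfold, Rhodococcus grew about eightfold. Mycobacterium may simply have fallen below detection.

Before ranking them, I would do the following:

- Run total 16S qPCR on the existing extracts to estimate absolute changes.
- Compare contaminated and nearby clean soil directly, using sequencing and qPCR for alkB and PAH dioxygenase genes. Bead beat thoroughly, as both genera resist lysis.
- Run soil microcosms at site temperature for four to eight weeks, measuring hydrocarbon loss against killed controls. Add stable isotope probing if the client needs firm attribution.
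- Include diesel-only and yeast-extract-only controls if you repeat the flasks.

For now, you could write: "The soil contains several genera known to include hydrocarbon degraders. Pseudomonas dominated a short laboratory enrichment, while Rhodococcus was more abundant than Pseudomonas in reads from the original soil. Their contributions to cleanup on site have not yet been measured."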